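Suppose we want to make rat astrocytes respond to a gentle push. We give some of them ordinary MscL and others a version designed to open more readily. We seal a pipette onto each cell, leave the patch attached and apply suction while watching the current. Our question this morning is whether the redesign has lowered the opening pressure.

Repeat the suction, starting with about ten cycles, and compare thresholds only from full responses. You recognize those by shape: they are large, clean and shut sharply on release. Early pulls often give small, flickering partial responses, probably because the cytoskeleton resists stretch, and their thresholds can look alike in both channels. Trust the first pull, call the rest drift, and you may discard the very effect you wanted. So sort sweeps blind and average the two classes separately for each cell. The evidence is thin, so check your full thresholds against excised patches.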